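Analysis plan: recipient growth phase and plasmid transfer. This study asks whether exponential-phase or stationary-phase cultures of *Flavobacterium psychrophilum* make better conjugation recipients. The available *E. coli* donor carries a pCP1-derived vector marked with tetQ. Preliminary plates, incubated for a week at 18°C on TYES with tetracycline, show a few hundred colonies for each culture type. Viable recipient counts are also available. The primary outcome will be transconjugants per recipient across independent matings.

**Preliminary data.** These counts will be excluded. Recipient background on tetracycline can reach hundreds of colonies by days 6–7 without any plasmid, which could account for both sets of plates. Any screening will be exploratory, since zero positives among n random colonies only bounds the true fraction below about 3/n, with 95% confidence.

**Selection.** Before comparing growth phases, we will place the aac(6′)-aph(2″) coding sequence under the existing expression signals instead of tetQ. On 10 µg/mL gentamicin, we anticipate transconjugants within 3–4 days, allowing up to five, without background.

**Validity.** That expectation comes from a single strain and medium, so every mating will be paired with one using the plasmid-free donor, with identical cell numbers, agar batch and incubation. Both will be read daily, and candidates will be picked while the control is empty. Pairs with similar counts will be declared uninformative.

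**Outcome.** Randomly chosen candidates will be restreaked next to the parent and tested by plasmid extraction. For each growth phase, we will then report (colonies × fraction confirmed) / (fraction plated × total viable recipients).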